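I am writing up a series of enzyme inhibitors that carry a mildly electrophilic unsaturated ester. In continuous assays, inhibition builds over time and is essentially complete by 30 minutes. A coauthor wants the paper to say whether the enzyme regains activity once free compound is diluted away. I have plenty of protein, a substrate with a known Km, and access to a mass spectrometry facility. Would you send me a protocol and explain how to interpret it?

Build the experiment around two preincubation times, about 1 hour and 12 hours. Your 30-minute figure describes how quickly activity disappears. The resulting complex may remain able to dissociate for hours, so a single early dilution could lead you to publish a slow inactivator as reversible.

1. Confirm that protein and compounds tolerate the long incubation. Twelve hours is a lightly supported first choice that you may need to adjust.
2. For both durations, mix enzyme with excess inhibitor, such as 100 nM with 500 nM. Include every analogue, because a shared warhead does not guarantee shared timing.
3. Start vehicle controls and known reversible and irreversible inhibitors alongside each set. An enzyme can lose a third or more of its activity just by standing overnight, so fresh controls would overstate inactivation.
4. Dilute 100-fold into substrate at around five times Km and follow product, P, over time, t.
5. Where traces curve, fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with initial rate vᵢ, final rate vₛ and recovery rate constant k. Calculate R = vₛ/v(control), using the control of the same age.
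6. Compare the two values. Two negligible recoveries mean irreversible inhibition on that timescale. Substantial, similar recoveries mean reversible inhibition over that interval. A decline towards zero provisionally means slow irreversible inactivation. Early recovery without a usable late sample leaves the question open.
7. If the decline is unfinished, sample more times. For first-order loss, the slope of ln R against preincubation time estimates how much longer you need.
8. Verify low recoveries, which reversible compounds can also produce. Upward curvature points to slow release. Have the facility remove free inhibitor and test by native mass spectrometry whether the adduct persists at high collision energy.

In the paper, give the preincubation time with each result and confine the claim to this enzyme. Describe any slow final step as inferred, since incomplete initial binding may contribute to early recovery.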